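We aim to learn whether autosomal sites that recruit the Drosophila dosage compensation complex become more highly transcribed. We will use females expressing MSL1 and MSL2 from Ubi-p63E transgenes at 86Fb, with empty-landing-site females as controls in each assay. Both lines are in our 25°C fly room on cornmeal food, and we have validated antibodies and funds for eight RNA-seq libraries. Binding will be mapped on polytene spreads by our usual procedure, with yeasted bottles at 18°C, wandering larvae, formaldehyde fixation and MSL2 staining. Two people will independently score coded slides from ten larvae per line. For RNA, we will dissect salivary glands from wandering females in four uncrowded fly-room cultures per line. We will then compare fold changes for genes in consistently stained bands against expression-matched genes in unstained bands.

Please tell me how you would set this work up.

The expected signal is small, which determines what matters in this design. A stained band may be located to within 50 to 100 kb, or around ten genes. If the complex raises one or two of them by at most twofold, the band average rises by about 7 to 15%. Four libraries per line might leave 10% error on a well-expressed gene, but pooling a few dozen bands should bring that down to a few percent. Eight libraries therefore seem adequate, provided the bands are correctly classified and treated as the units of comparison.

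Several other worries are already handled. Binding and RNA come from the same tissue, sex and stage, the empty landing site controls for much of the genetic background, and coded scoring limits wishful calls. Assembling the complex in females may raise X-linked expression and delay development, but broad secondary effects should fall on the matched unstained genes too.

The weak point is that binding is mapped at 18°C while RNA comes from the 25°C fly room. Those seven degrees roughly halve development time, and may alter both chromatin and output from Ubi-p63E, a stress-responsive promoter. Autosomal sites are generally weak ones, so even a modest change in MSL abundance could alter which are occupied while the X looks much the same. I cannot say how large that shift would be. If half the mapped bands were unbound at 25°C, however, a 10% effect would shrink to 5%, close to the detection limit, and could be misread as binding without activation. Control females lack the complex at either temperature and would not expose the problem.

I would raise the polytene larvae at 25°C, taking them from the same four uncrowded cultures per line that supply the RNA. The chromosomes may be somewhat thinner, but should remain scorable, and the staining, scoring and sequencing can proceed as written.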